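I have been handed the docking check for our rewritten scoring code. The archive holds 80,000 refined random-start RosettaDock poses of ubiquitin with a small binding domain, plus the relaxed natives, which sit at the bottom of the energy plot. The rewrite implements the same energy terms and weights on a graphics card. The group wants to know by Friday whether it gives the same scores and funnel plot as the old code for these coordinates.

Do I need a stronger search first? I would if I were claiming that the native is the lowest basin anywhere, because random starts can overlook deeper funnels, and I would then use replica exchange to find rivals. But my question is whether two programs agree on identical coordinates, and unvisited basins play no part in that comparison. I will rescore the archive with both, compare each term pose by pose within a preset numerical tolerance, and overlay the plots. My report will describe agreement between the implementations on this set.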